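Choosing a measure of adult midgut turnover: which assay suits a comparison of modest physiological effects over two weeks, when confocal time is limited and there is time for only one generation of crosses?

I'd use esg-ReDDM. It records turnover cumulatively, so modest differences build up over the two weeks, and it takes only one cross. Progenitors express a short-lived membrane GFP and a stable H2B-RFP, so newly differentiated cells are red only, while older cells stay unlabelled.

- Cross virgins from the complete stock (esg-Gal4, UAS-CD8-GFP, UAS-H2B-RFP and tub-Gal80ts) to your wild type, or to your UAS line and its matched control. Allow about three weeks at 18°C.
- Let female progeny mature for five to seven days, standardise mating, then shift to 29°C. Keep a few at 18°C to check for leakiness.
- House about 15 per vial and flip every two days, since stale food raises background turnover.
- Dissect 15 to 20 guts per condition from at least four vials on days 7 and 14. The earlier point protects you if labelling approaches saturation.
- Fix, add DAPI and image native fluorescence, taking one 20x stack through the nearer epithelial layer at a consistent position in R4.
- Score blind, dividing large, RFP-positive, GFP-negative nuclei by all enterocyte nuclei, and treat vials as replicates. Record gut dimensions and cell density too, to distinguish growth from replacement.

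At roughly five minutes per gut, budget three hours of confocal time per time point for two conditions. Check a few controls on a widefield microscope first. If about half their enterocytes are already labelled on day 7, bring the final dissection forward to day 10.

The main drawback is that 29°C itself speeds turnover. If your effect is temperature sensitive, heat-shock-induced clones let you work at 25°C, provided you have ready-made stocks, but need more imaging. The esg flip-out system is a good substitute if it's already in the lab, and its permanent label suits longer chases. With no confocal access, count pH3-positive cells by widefield, allowing 30 or more guts per group because resting counts are low and noisy.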